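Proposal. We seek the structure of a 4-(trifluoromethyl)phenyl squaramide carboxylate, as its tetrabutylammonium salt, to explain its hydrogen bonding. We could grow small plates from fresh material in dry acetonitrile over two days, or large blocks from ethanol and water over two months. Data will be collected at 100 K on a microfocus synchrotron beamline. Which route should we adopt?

Review. Small plates might seem too weakly diffracting, but a microfocus beamline is built for them. The routes differ more seriously in how long the compound is exposed to a potential reactant. The longer a reactive mixture stands, the less of the original remains. Muscle physiologists meet this when troponin, introduced without phosphate, apparently acquires it overnight, probably from kinases left in the tissue.

Your blocks would have two months of contact with water. Should that create a new hydrogen-bond donor, you would explain your compound using interactions that it cannot make.

I would choose the plates. In a similar urea salt, also with NH para to CF₃, weeks in aqueous ethanol can turn that group into a carboxylic acid. Little is known about the reaction's scope, so for a squaramide it remains a possibility to check. If you fall back on the blocks, retain their liquor and search its high-resolution mass spectrum, and that of washed crystals, for an ion 23.998 Da below the parent. Inspect an omit map for a planar, two-peak carboxyl group before introducing split fluorines.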